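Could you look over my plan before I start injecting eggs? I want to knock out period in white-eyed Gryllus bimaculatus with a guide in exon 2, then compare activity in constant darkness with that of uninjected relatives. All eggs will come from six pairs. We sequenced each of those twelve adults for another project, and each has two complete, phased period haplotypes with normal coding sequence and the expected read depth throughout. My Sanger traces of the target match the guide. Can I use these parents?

Yes, go ahead with those pairs. A clean Sanger trace can mislead when a parent carries a deletion that removes a primer site, because only its intact chromosome gets read. However, you have already assembled both copies of period from each actual parent, with normal depth across the gene, so further carrier screening would add nothing.

Collect eggs by pair, inject some, and rear the rest as controls under the same conditions. Breed the edits to homozygosity, confirm the genotypes, and entrain both groups to the same light cycle before recording in darkness.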